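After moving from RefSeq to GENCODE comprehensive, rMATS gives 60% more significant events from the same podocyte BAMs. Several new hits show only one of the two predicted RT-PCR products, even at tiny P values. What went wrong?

Most likely some new hits involve isoforms your podocytes never make. rMATS builds events from the annotation, and GENCODE comprehensive includes transcripts from many tissues. An absent isoform can yield a significant event, probably by borrowing reads from expressed ones. A tiny P value shows that counts changed, without establishing that both forms exist.

Check the failed hits' junction counts and sashimi plots, which should separate these causes:

- One form is absent. Pool conditions and require split reads across every defining junction, or full-length support from long reads. Check both inclusion junctions separately, since summed counts can hide an empty one. If an alternative first or last exon is masquerading as a cassette, redesign primers for the actual structure.
- The minor isoform is too rare. A shift from 100% to 98% inclusion can be significant and still show one band. Using the JC output, require FDR below 0.05, an inclusion difference of at least 0.1, 20 junction reads per sample, and about 10 reads per sample for the minor form in at least one group.
- The PCR misses a real product. If both forms are well supported, check that the primers match the event's flanking exons, lengthen extension for large products, and resolve small size differences on polyacrylamide. Junction-specific qPCR is the fallback.

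I would keep GENCODE and filter, since many new hits may be real. Compare with the RefSeq hits by coordinates, allowing swapped inclusion and skipping labels, and validate shared events first. If the list remains noisy, rerun the same BAMs with only transcripts supported in either condition. Prune gently, as even GENCODE basic loses real events, particularly poison exons that trigger nonsense-mediated decay.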